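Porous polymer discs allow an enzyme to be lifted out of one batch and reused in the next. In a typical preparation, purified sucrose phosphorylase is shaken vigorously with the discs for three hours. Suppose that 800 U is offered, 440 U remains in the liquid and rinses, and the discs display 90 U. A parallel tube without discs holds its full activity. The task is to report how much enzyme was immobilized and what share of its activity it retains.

These activities alone give only bounds. Treating the missing 360 U as immobilized implies a yield of 45% and an effectiveness of 25%, but the first is a maximum and the second a minimum. Agitation with discs can inactivate enzyme that never attaches, even when the disc-free tube is perfectly stable. Inactive dissolved enzyme still registers as protein, so build both figures on a protein balance.

1. Determine total protein before loading (P₀) and in the liquid plus rinses (P₁), alongside the activities A₀ and A₁. Use buffer shaken with discs as the protein blank. For illustration, take P₀ as 20 mg and P₁ as 15 mg.
2. Inspect for precipitate. Protein that has fallen out of solution would be wrongly credited to the discs.
3. Assay the rinsed discs under the conditions used for the solutions. Here A_obs is 90 U.
4. Compare specific activities. Initially a₀ = 800/20 = 40 U/mg, and afterward a₁ = 440/15, or about 29 U/mg. A decline larger than replicate error signals inactivation in the liquid.
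5. Calculate yield as (P₀ − P₁)/P₀, giving 5/20, or 25%.
6. Calculate effectiveness as A_obs/[(P₀ − P₁) × a₀], giving 90/200, or 45%.
7. Quote the activity yield only as an apparent value.

In this illustration, 160 of the missing 360 U were lost in solution. Such distortion is greatest when most of the enzyme stays unbound. Its size is known for few systems and its mechanism is unsettled, so repeat step 4 for every new pairing of enzyme and carrier.

When specific activity declines, try gentler shaking, but also compare activity per gram of discs, since the gentlest loading need not make the best catalyst. The procedure requires nearly pure enzyme. With an extract, preferential binding can legitimately put activity yield above protein yield.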